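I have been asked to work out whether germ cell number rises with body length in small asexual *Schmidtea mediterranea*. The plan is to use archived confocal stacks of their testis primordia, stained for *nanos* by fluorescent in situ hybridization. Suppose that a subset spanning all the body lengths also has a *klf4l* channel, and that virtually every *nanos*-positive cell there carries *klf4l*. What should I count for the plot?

I need a *nanos*-positive cell to mean a germ cell. Where would I distrust that? The case I know is the anteroventral region of day-old sexual hatchlings. There, more than half of the *nanos* cells show neither *piwi-1* nor *klf4l*, and the odds are that they are not germline. For that job I would check the overlap with *piwi-1* and keep two tallies.

My stacks cover testis primordia, though, and practically all their *nanos* cells carry *klf4l*, itself a germline marker. That gives me independent support for their identity, in the tissue I am counting and across the sizes I am comparing. There is no sizeable unexplained population to inflate the totals or bend the trend. Restaining for *piwi-1* would answer a question that the second channel already settles, and applying a hatchling correction factor would throw away real germ cells.

I will hide the body lengths while scoring and follow cells through adjacent slices so that each is marked once. Then I will plot the ordinary *nanos* count, unadjusted, against length.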